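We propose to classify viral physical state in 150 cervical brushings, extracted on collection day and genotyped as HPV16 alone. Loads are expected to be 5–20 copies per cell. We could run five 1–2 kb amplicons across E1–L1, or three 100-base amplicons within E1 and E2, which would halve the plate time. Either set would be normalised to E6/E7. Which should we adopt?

Reviewers will fear that long products fail on degraded DNA, but same-day extraction answers that.

My concern is that the faster option looks for a varied event through a few small windows. Whatever leaves no trace there gets reported as absent. Peptide chemists risk this when they identify β-sheets by one X-ray peak, which some real sheets don't produce.

Your three windows total 300 bases of a genome of nearly 8,000. Breaks between them, or in the late genes, would be labelled episomal, understating integration.

Adopt the five amplicons, since only an interrupted target loses signal. Minimise the gaps, match the reference length, extend the elongation step and verify each efficiency. Classify by the lowest ratio, provisionally taking under 0.1 as integrated and 0.1–0.9 as mixed. At your loads, this should catch most integrations with very few false calls.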